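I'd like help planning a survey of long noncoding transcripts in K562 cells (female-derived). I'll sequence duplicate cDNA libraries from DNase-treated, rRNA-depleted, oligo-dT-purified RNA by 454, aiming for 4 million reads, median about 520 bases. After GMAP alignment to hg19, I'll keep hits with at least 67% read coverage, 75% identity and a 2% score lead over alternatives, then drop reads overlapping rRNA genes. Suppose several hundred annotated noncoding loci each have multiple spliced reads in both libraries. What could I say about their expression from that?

Oligo-dT purification enriches polyadenylated RNA, while DNase treatment and rRNA depletion remove the main unwanted templates. Reads of around 520 bases often cross one or more exon junctions, and GMAP aligns them across the intervening introns. A read that joins exons at proper splice sites is strong evidence of processed RNA, because residual genomic DNA would retain the intron.

The 75% identity threshold is permissive, so one might wonder about reads being assigned to related loci. However, it is only a minimum. Genuine 454 reads generally match their source far more closely, and the required 2% lead discards those that fit two places about equally well. An occasional misassignment in a repetitive family would not account for several hundred loci with multiple spliced reads in both libraries.

You could therefore say that these annotated noncoding loci are reproducibly transcribed in K562 cells and yield spliced transcripts recovered in the polyadenylated fraction. You could also report the junctions and partial exon structures that the reads support, including any that differ from the annotation.

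Read counts would give a rough guide to abundance, with little precision for loci represented by only a few reads. At 4 million reads, your list would be a lower bound, since rare and non-polyadenylated transcripts will be underrepresented. For the several hundred loci you detect, calling them expressed is well justified.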